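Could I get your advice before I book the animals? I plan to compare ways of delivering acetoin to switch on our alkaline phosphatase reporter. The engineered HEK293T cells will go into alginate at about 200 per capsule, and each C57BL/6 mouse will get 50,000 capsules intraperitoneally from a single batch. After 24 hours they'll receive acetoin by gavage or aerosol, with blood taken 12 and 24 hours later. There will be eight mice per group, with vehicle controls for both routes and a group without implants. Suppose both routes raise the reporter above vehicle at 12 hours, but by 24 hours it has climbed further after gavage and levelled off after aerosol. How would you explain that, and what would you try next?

Let's follow the acetoin first. Gavage delivers a large bolus, which passes through the gut and liver, where some becomes 2,3-butanediol. With aerosol, much stays in the chamber or is exhaled, while some lands on fur and is swallowed. We therefore can't assume that the capsules see equal doses.

Next, the cells make phosphatase, which must cross the alginate and drain into blood. It clears slowly, so serum levels reflect accumulated production. A plateau means that entry roughly balances clearance, while a rise means that entry still exceeds it, even if the acetoin has already gone.

Could we be losing cells to the immune system? We finish 48 hours after implantation, before substantial adaptive rejection or fibrosis, and alginate keeps immune cells out. Early inflammation should affect both routes alike, since the capsules share a batch. To explain the split, it would have to disable only the aerosol group's implants, which is unlikely. Native mouse phosphatase is covered by our vehicle and implant-free controls, along with the usual heat inactivation.

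The likeliest explanation is that gavage gives a larger or longer exposure, sustaining production, while aerosol gives a shorter pulse. We can book the animals as planned. Next, we would measure plasma acetoin over the first few hours, extend reporter sampling to 48 hours, and try longer or repeated aerosol exposure. If that restores the climb, exposure was the limit.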